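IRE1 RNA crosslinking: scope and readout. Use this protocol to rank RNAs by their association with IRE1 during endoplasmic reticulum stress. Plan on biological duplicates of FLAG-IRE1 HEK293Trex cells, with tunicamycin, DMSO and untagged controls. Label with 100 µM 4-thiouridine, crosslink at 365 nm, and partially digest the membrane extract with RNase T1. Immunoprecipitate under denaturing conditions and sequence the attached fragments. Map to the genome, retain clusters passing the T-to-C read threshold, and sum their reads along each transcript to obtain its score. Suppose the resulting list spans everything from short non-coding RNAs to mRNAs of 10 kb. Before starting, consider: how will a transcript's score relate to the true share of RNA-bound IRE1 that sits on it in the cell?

The score should be roughly proportional to the transcript's share of RNA-bound IRE1. Length might seem to inflate it, but RNase T1 trims each crosslinked RNA to a short fragment, so one captured IRE1 contributes about one fragment regardless of transcript size. If a long or abundant mRNA collects more reads because it carries more IRE1, that is part of the share being measured. Use the summed reads without dividing by length or expression, which would instead estimate binding density or preference. Labelling, crosslinking and fragment recovery vary between sites, and weak sites fall below the threshold, so treat close ranks as ties and rely on large differences reproduced in both duplicates.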